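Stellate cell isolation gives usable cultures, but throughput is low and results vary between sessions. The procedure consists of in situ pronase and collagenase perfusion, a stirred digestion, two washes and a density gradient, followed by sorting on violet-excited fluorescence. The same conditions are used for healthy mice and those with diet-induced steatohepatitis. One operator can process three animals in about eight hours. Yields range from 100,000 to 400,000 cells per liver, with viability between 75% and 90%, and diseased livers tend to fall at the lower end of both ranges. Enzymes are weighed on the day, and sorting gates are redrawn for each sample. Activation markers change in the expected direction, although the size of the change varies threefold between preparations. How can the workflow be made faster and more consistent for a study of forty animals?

The biggest gains should come from standardizing the digestion, fixing the gates and overlapping animals. Daily weighing and redrawn gates add avoidable variation, while conditions suited to healthy liver probably underdigest fibrotic tissue.

- Reserve one lot of each enzyme, dose by activity and prepare single-use dry portions in one sitting. Fix the flow at about 5 mL/min and confirm 37°C at the cannula.
- Pilot a separate condition for diseased livers, starting with 1.5 times the collagenase and unchanged pronase. Firm remnants indicate underdigestion, whereas stringy suspensions with poor viability suggest overdigestion. Include DNase I and hold the stirred step to 20 to 25 minutes.
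- Use one sorting template with bead-calibrated settings, singlet gates and a far-red viability dye. Exclude CD45-positive cells, since autofluorescent macrophages increase in steatohepatitis and can distort marker ratios.
- Record green autofluorescence under 488 nm excitation too. Choline-deficient high-fat diets, and possibly others, yield fragile, droplet-rich, green cells that appear to be stellate cells, and a violet gate alone may include varying proportions. Gate them against healthy liver and confirm with desmin staining.
- Stagger perfusions about 30 minutes apart, hold washed cells on ice, run gradients together and sort the same day. With a second person handling digestion and sorting, four to six animals daily is a reasonable target.
- Balance groups within each session, alternate their order and include session in the analysis. Ten sessions of two healthy and two diseased mice would cover the study.

Before starting, test the revised workflow on four to six spare animals. Count cells after the gradient and after sorting, and check the pellet for retinoid-positive cells. Many activated stellate cells lose retinoid and buoyancy, so both purification steps can discard the cells of greatest interest. If losses are substantial, try a slightly denser gradient and let the sorter remove the extra contaminants.

Measure activation in cells sorted directly into lysis buffer, because culture on plastic activates them and may explain much of the threefold spread. About 20,000 cells is ample for qPCR, including Adgre1, Pecam1 and Alb as contamination checks.

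If sorting remains the bottleneck, gradient-only preparations often suffice for healthy cultures, but sort both groups for any direct comparison.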